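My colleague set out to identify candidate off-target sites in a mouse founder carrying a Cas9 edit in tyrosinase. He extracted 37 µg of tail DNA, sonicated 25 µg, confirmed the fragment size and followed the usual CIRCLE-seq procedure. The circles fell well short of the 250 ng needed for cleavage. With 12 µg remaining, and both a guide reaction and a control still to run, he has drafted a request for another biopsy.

The request is premature, because it assumes that the losses are unavoidable. The change most likely to help is replacing sonication with enzymatic fragmentation. Sonication nominally returns about 1% of the input as circles and can return far less, while enzymes can return several percent.

His size check does not clear the sonicator. Fragments must also accept an adapter at each end, so any ligation loss is squared. Damaged ends could explain his yield, though that mechanism is unproven. I recommend the following.

1. Move the remaining DNA into EDTA-free buffer to avoid inhibiting the enzymes.
2. Using spare tail DNA prepared identically, run a brief time course with a kit such as KAPA HyperPlus. Pick the time that averages 300 bp, and digest 3.5–4 µg of founder DNA accordingly.
3. Perform end repair and A-tailing, attach the uracil-containing stem-loop adapter, and destroy incompletely capped molecules with lambda exonuclease and exonuclease I.
4. Apply USER enzyme and polynucleotide kinase, ligate into circles at 5 ng/µL, and finish with Plasmid-Safe DNase.
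5. Divide the mass of circles by the starting mass. His two reactions require 500 ng divided by this recovery, so his 12 µg suffices at a little over 4%. If he reaches that, he should process the rest. Otherwise, he should submit the biopsy request.
6. Incubate 250 ng of circles with 90 nM Cas9 and 90 nM guide in 100 µL, alongside the control, then build and sequence the libraries.
7. Verify that the tyrosinase target is at or near the top and that the consensus agrees with the guide and PAM. Inspect odd reads, since enzymatic fragmentation occasionally joins nearby sequences from opposite strands.
8. Validate candidates by amplicon sequencing against wild-type mice, allowing for background around 0.1%.

Support for the improvement is still slim, so he should let step 5 decide whether the mouse is sampled again.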